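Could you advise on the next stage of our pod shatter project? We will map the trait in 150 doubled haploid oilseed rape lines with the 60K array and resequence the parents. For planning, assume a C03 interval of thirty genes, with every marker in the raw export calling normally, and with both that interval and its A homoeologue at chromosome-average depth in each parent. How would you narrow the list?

I would compare the parental alleles directly. A clean SNP can mislead when one parent carries a duplicated A segment in place of the C copy, but that brings a run of failed neighbours and relative depths near zero and two. With complete calls and ordinary depth at both homoeologues, both of your parents have the segment.

Call variants across the thirty genes, keeping A and C reads apart. Rank coding and likely regulatory changes, favour genes expressed in developing pods, and test the best variants in lines that recombine within the interval.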